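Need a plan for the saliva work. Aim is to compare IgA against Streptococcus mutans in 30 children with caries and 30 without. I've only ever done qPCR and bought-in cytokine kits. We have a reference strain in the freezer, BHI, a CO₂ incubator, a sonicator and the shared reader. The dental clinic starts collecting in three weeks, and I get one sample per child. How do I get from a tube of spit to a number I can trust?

I'd use an indirect ELISA on whole S. mutans cells, read against pooled saliva. Work it up on volunteer saliva over the next three weeks.

1. Collect 1 to 2 mL of unstimulated drool in the morning, before treatment and at least an hour after food or brushing. Record time and volume for flow rate, and match groups for age.

2. Transport on ice, spin at 10,000 g for 10 minutes at 4°C, and freeze supernatant aliquots at −80°C. Flag bloody samples.

3. Grow one antigen batch overnight in BHI at 37°C in 5% CO₂. Wash in PBS, fix overnight in 0.5% formalin, wash again and freeze aliquots.

4. Coat high-binding plates overnight at 4°C with 100 µL of cells at OD600 about 0.5 in carbonate buffer, pH 9.6. Block for an hour with 1% BSA. Wash between steps with PBS containing 0.05% Tween 20.

5. Add saliva in duplicate for two hours at room temperature. Pilot 1:5 to 1:160, then choose two dilutions.

6. Add HRP anti-human IgA (alpha chain specific), starting at 1:5,000, for an hour. Develop with TMB, stop with acid and read at 450 nm.

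7. On every plate, include both groups, a twofold series of your pool, blanks and two control salivas. Subtract each sample's signal in uncoated, blocked wells, since saliva is sticky.

8. Call the pool 100 units/mL and interpolate from a four-parameter curve. Aim for CVs below 15% between duplicates and 20% between plates, with both dilutions agreeing after correction.

Measure total IgA with a salivary kit too, and report specific IgA both per mL and relative to total, choosing your primary outcome beforehand.

If cells wash off or duplicates scatter, coat with clarified sonicate at 5 to 10 µg/mL. Both preparations contain antigens shared with other oral streptococci, so check that preabsorbing the pool with S. mutans removes more signal than S. sanguinis does.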